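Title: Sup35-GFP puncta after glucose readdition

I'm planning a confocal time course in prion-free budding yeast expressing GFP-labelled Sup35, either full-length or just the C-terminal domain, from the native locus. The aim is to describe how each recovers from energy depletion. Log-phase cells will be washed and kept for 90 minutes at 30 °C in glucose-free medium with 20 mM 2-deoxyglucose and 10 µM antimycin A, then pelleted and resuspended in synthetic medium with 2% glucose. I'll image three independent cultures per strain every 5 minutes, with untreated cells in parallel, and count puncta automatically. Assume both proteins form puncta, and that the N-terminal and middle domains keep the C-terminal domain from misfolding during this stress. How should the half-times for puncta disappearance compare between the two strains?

The half-time should be clearly shorter for full-length Sup35. As a rough estimate, its puncta should disperse within minutes to a few tens of minutes, whereas those of the C-terminal domain could persist for an hour or more.

Energy depletion lowers ATP and acidifies the cytosol. On your assumption, the full-length protein stays folded within its condensates, so these can dissolve once glucose restores proton pumping and pH rises. The isolated C-terminal domain lacks that protection and forms misfolded aggregates. Restoring pH will not be enough to clear them, as they need slower disaggregation by chaperones such as Hsp104 and Hsp70, or degradation. Because this domain provides Sup35's essential translation termination activity, that strain may also resume growth later.

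You might wonder whether the misfolding depends on this particular way of acidifying cells. That would matter if you were attributing it to low pH alone. Your aim, however, is to describe recovery from energy depletion, and both strains receive that same treatment, so it does not affect the comparison.

Normalise each culture's puncta per cell to its count at glucose readdition, and compare half-times across the three cultures. Untreated cells should remain largely diffuse. If full-length puncta have mostly gone by the first frame, report that half-time as an upper limit, and if C-terminal puncta never fall by half, report theirs as longer than the recording.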